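More cups, more drinking: that would be my careless reading of Hydra. Gadolinium increases the cup-shaped structures with which its cells engulf fluid, but dye-filled vesicles don't detectably follow. Perhaps the cups abort, or the dye fails to light up. It's unresolved.

My pancreatic reading has the same shape. Progenitors grown from stem cells can bear the two expected markers and seldom mature into insulin makers, possibly through a drift towards gut identity. Both counts record a promising start and assume the finish.

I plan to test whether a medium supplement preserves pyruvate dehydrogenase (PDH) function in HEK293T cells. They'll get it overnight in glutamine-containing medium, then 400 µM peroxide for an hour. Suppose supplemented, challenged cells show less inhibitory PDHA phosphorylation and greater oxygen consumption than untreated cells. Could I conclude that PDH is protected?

I too would be assuming the finish, and early signals stay cheerful when the damage lies beyond them. Lost phosphate is my cup or progenitor marker, so I might credit a useless supplement.

Peroxide alone can produce both readings while PDH activity falls. Reversible oxidation of three cysteines on the DLAT subunit can overrule dephosphorylation, and glutamine can fuel the extra respiration. Reports are inconsistent, so I need to see for myself.

I'll run cells with and without peroxide, each with and without supplement, and assay mitochondrial PDH per unit protein, keeping phosphatase inhibitors in and reductants out. I'll write "protected" only if peroxide lowers activity and the supplement shrinks that loss.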